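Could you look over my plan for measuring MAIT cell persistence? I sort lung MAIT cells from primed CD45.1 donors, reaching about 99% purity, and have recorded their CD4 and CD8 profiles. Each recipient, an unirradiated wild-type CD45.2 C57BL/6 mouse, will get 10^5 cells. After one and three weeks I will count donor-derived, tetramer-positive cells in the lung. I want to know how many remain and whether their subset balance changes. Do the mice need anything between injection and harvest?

The few conventional T cells left in a sort become troublesome when an empty host lets them multiply. Your recipients have a full lymphocyte compartment, so that drive to expand is absent, and you can proceed without further treatment.

If you were attributing a function to cells placed in Rag2−/−γC−/− mice, I would advise a short, early course of anti-CD4 and anti-CD8. There it eliminates conventional T cells, while the expanding MAIT graft ends up with much the same frequency and subsets. In your mice, it would deplete host T cells and create space, changing the very conditions under which you want to measure persistence. Nor could you assume that the MAIT subsets would be preserved.

I would run the experiment as follows.

1. Keep an aliquot of each sort to document viability, purity and the proportions of CD4+, CD8+ and double-negative cells.
2. Inject the cells intravenously into recipients matched for age and sex, and assign harvest dates at random.
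3. Keep some uninjected mice to establish background in the donor gate.
4. Process the lungs identically at both times, and add counting beads before acquisition.
5. Gate live, single, CD45.1+ CD45.2− CD3+ cells that bind MR1–5-OP-RU tetramer. Use a control tetramer to help set the boundary.
6. Calculate donor MAIT cells per lung by multiplying donor MAIT events by beads added, dividing by beads acquired, and correcting for the fraction of lung stained.
7. Report each subset as both a count and a proportion, and compare the proportions with the input. Treat the mouse as the replicate.

Recovery may be low because the donor cells compete with resident lymphocytes. Try a few recipients first to confirm that you can collect enough events to divide into three subsets. If so, your planned comparison will answer the question.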